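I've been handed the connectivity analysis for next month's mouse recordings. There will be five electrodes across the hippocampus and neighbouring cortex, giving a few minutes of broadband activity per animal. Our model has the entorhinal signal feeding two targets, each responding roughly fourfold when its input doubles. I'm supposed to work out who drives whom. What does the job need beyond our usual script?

Fourfold for double means quadratic. Our script uses partial directed coherence (PDC), which invents many links in a simulated five-channel network with two such outputs from one driver, despite phase-shuffled surrogates. Partial mutual information on mixed embedding (PMIME) gets that network about right.

I'll run PMIME, count nonzero scores as links, and compare it with PDC. Labs report mixed results and the effect's reach is unsettled, so I'll also simulate recordings like ours, with and without squaring, and count errors. If only PMIME recovers the wiring, I'll report its network.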